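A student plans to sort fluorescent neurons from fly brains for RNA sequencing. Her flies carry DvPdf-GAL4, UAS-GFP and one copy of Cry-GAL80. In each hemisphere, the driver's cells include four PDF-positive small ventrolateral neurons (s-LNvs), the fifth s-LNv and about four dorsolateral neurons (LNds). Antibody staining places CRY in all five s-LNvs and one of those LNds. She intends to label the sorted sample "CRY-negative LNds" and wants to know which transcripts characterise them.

**Question 1. Will the sample match its label?**

No. CRY staining predicts losing six of these nine cells, but only the fifth s-LNv and the CRY-positive LNd go dark. The four PDF-positive s-LNvs keep GFP, as the CRY-negative LNds apparently do. The sorter would collect both groups.

**Question 2. How can a cell containing CRY stay green?**

GAL80 represses by binding GAL4, so a strongly driven cell can escape if it makes too little GAL80. Native CRY does not reveal that ratio. This explanation is likely but unmeasured, and the pattern rests on qualitative imaging, so she should confirm it in her flies.

**Question 3. What should she do before sorting?**

She should image the exact genotype beside siblings lacking GAL80, identify cells with PDF and PER antibodies, and score both cell bodies and projections. To exclude the PDF neurons, she should add Pdf-GAL80, which does block this driver there, and image again. The sample should be named for the cells that actually remain fluorescent.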